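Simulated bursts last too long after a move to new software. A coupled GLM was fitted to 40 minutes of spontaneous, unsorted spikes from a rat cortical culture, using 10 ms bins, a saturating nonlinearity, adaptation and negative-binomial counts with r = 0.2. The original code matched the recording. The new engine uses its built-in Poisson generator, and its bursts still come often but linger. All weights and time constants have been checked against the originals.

The likely cause is the sampler. At mean count λ, negative-binomial variance is λ + λ²/r, so the extra noise is slight between bursts and large within them. At λ = 1, about 70% of bins are empty, against 37% under Poisson. Saturation blunts large counts, whereas consecutive zeros can extinguish the activity. The noise thus appears to terminate bursts, and removing it makes them more stable.

To fix this, leave the parameters alone. For each electrode in each bin, draw an independent g from Gamma(shape 0.2, scale 5) and pass gλ to the Poisson generator. Then run the model freely and compare durations, sizes, intervals and electrode activation order with the recording. Good one-step prediction does not show that bursting is right.

Avoid treating a Poisson refit as the cure. It tends to give very sparse bursts, apparently because the refitted couplings no longer support sustained firing.

If the engine cannot accept the multiplier, simulate both samplers and report the differences. The evidence is narrow, and no correction factor is established.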